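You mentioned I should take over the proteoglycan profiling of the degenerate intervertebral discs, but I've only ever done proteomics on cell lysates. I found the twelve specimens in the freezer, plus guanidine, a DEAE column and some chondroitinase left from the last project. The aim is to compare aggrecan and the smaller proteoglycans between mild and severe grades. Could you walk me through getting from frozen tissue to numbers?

Skip the DEAE, since discs are already rich in proteoglycans and it can lose aggrecan's cleaved N-terminal G1 fragments, which lack chondroitin sulfate. Practise on spare tissue, checking that the old chondroitinase raises A232 with chondroitin sulfate.

Pulverise 30 mg frozen from the same region of each disc. Extract for 48 hours at 4 °C in 0.5 mL of 4 M guanidine, 50 mM acetate, pH 5.8, with protease inhibitors. Spin, precipitate the supernatant with nine volumes of cold ethanol, and wash, because guanidine inhibits the enzymes. Resuspend in Tris acetate, pH 8, with 0.1 U chondroitinase overnight at 37 °C.

Then reduce, alkylate, trypsinise and desalt as for lysates. Run all twelve in random order, and compare log intensities using limma. Report aggrecan by domain, since its two ends can change differently. Record tissue weights and peptide yields to report per milligram too, since equal loading can hide overall proteoglycan loss.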